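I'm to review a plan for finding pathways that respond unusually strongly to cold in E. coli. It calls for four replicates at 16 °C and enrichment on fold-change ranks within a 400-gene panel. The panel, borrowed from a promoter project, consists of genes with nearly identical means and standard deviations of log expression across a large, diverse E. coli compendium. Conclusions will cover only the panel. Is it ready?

Ranking different genes on one score makes me ask what else could raise it. In fly gut stem cells, larger cells have more convoluted outlines, so a treatment that merely enlarges them can seem to deform them. The equivalent here would be habitual variability, which inflates fold changes and pushes changeable pathways ahead of constrained ones.

But that requires the ranked genes to differ in variability, and these don't. They have the same spread at the same expression level, like cells already matched for size. The enrichment background is the panel too, so no pathway gets a head start.

I'll approve the plan as written: rank the panel by log fold change and run the enrichment without adjustment.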